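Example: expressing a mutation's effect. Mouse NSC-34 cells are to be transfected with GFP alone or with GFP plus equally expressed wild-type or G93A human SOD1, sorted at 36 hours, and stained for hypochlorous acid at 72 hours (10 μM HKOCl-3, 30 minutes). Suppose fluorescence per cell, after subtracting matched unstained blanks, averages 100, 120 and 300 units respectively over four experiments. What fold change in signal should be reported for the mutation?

The obvious comparison is G93A against wild-type human SOD1, since these groups differ only by the mutation: 300/120 = 2.5. Dividing by GFP alone gives 3.0, but that combines the effect of the mutation with that of adding human SOD1, which by itself gives 1.2-fold. The matched blanks have already removed GFP fluorescence and autofluorescence.

Could overexpressing the human protein change the level of the cells' own mouse SOD1 and distort the ratio? To be a confounder, that change would have to differ between the two SOD1 groups for a reason other than the mutation. Both undergo the same transfection and sorting and express equal amounts of human protein, so any general response to overexpression is already represented in the wild-type value of 120. If G93A specifically altered mouse SOD1, that would be part of how the mutation acts and would belong in its measured effect.

The comparison with wild type therefore holds. Report a 2.5-fold HKOCl-3 signal per cell for G93A relative to wild-type SOD1, an increase of 150%.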